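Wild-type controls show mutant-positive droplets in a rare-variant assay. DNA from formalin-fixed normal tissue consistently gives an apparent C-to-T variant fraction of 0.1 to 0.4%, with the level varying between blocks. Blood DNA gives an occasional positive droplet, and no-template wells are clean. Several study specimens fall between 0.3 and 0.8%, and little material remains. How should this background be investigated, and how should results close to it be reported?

The likeliest cause is cytosine deamination in the fixed tissue, which produces uracil that amplifies as thymine. The C-to-T change, variation between blocks and nearly clean blood all fit.

Using control blocks first, compare DNA with and without uracil-DNA glycosylase, typically 1 to 2 units for 30 minutes at 37°C before partitioning. Include a known low-level positive to confirm that true signal survives. A fall in background supports deamination. Check whether the site is a CpG, because deaminated methylcytosine is thymine and resists this treatment. If background persists, inspect the plots for wild-type rain crossing the threshold, and avoid unnecessary heating before partitioning.

Establish a limit of blank using the final workflow and matched amplifiable input, ideally with about 60 measurements across 20 or more normal blocks of similar age. Then verify the detection limit with mixtures around 0.25 to 2%. Only then use the remaining study DNA.

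For now, report the 0.3 to 0.8% specimens as indeterminate, since a badly damaged block could exceed 0.4%. After validation, report results at or below the blank limit as not detected, stating the sensitivity achieved, those between the limits as equivocal, and reproducible higher results as detected. Give mutant droplet counts, total copies and confidence intervals, without subtracting an average background. Confirm critical cases using unfixed tissue or duplex sequencing, which distinguishes damage on one strand from true mutation.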